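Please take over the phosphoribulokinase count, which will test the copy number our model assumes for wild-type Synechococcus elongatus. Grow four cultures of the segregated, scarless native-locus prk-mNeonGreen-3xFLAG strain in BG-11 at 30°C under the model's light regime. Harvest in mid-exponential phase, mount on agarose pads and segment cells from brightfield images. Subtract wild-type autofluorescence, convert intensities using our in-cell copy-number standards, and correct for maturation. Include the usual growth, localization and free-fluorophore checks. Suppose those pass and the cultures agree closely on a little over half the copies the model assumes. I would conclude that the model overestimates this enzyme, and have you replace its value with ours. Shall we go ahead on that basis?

A count of roughly half the expected value makes me look first for missing fluorescence. Immature mNeonGreen would cause an undercount, but you correct for maturation. Photosynthetic pigments contribute background, which the wild-type subtraction addresses, and can absorb some light, which suitable in-cell standards should largely account for. Segregation rules out untagged chromosome copies in this polyploid organism, and the free-fluorophore check makes substantial cleavage unlikely. I am therefore inclined to trust the count as a measure of the fusion protein.

The model, though, describes untagged phosphoribulokinase in wild-type cells. A scarless insertion preserves the promoter, but it still changes the transcript and adds roughly 30 kDa to the enzyme's C-terminus. That could alter message stability, folding or turnover, or disturb the complex with CP12 and glyceraldehyde-3-phosphate dehydrogenase. The tagged strain might really contain half as much enzyme as its parent, and the calibration would faithfully report that reduced amount.

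Would the planned checks notice? Normal growth is weak reassurance, because this enzyme can have spare capacity, so halving it may barely affect growth under a given light regime. Correct localization and an intact fusion describe the molecules present without showing how many there would have been without the tag. Four cultures would agree closely because they share the same construct. The wild type enters only as a background measurement, so its enzyme level is never tested.

I would do the imaging but hold off replacing the model's value until we have made one addition: compare phosphoribulokinase per cell in identically grown wild-type and tagged cultures, using targeted mass spectrometry of native peptides common to both. If the levels match, I would adopt our count. If the tagged strain has less, I would scale our count by the measured ratio before judging the model. I cannot say that the tag has lowered abundance, but I am fairly sure the risk is too large to leave untested.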